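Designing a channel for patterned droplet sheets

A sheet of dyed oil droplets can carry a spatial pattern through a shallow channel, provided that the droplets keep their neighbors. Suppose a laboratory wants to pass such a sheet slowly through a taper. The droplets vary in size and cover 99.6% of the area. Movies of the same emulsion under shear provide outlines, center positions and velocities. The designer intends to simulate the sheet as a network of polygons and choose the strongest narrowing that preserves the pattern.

The permitted narrowing depends on the edge length at which the simulation swaps neighbors. Write this cutoff as ℓ = α√((1−φ)/ρ), with packing fraction φ and number density ρ. Assuming that the liquid junctions must touch gives α ≈ 2.0. Real contacts, however, can collapse while their flat part is still about one junction width long, even without adhesion. The appropriate cutoff may thus be about twice as large. A design based on touching junctions can scramble a pattern that the simulation preserves.

Calibrate before designing the taper. In the movies, measure junction center separation at the onset of rapid collapse, checking several frame rates and shear rates. Measure φ at the droplet equators, and find the elongation at which half the imposed shear goes into rearrangement. Run quasistatic simulations with matching size spread and strain amplitude, adjust α to reproduce that elongation, and compare the cutoff with the images.

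The factor of two rests on one emulsion system and depends on the model. If ℓ√ρ exceeds about 0.3, these simulations become unreliable, and candidate tapers should be filmed directly.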